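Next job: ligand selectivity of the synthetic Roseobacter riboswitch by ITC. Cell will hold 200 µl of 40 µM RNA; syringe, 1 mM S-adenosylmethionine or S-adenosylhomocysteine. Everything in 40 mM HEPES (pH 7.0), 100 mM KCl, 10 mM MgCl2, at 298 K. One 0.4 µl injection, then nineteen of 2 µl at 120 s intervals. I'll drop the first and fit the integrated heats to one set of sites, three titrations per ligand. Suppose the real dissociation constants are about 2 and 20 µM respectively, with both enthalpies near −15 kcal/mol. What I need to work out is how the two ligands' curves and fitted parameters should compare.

Curve shape depends on c, the RNA concentration divided by the dissociation constant, which is 20 for SAM and 2 for SAH. Each full injection delivers 2 nmol into 8 nmol of RNA, releasing at most 30 µcal, and the final molar ratio is about five.

The main concern is that SAH's low c could leave stoichiometry and enthalpy poorly separated. That becomes serious when saturation is low or heats are tiny. Here SAH reaches roughly 88% saturation, against 99% for SAM, with ample heat, so the fit should hold once ligand-into-buffer heats are subtracted. Partly misfolded RNA would lower both fitted stoichiometries similarly without erasing a tenfold affinity difference.

The design should therefore resolve the selectivity. SAM should give a sigmoidal curve, starting at roughly −28 µcal per full injection, turning near a molar ratio of one and approaching baseline soon after two. SAH should start at roughly −18 µcal and decline gradually, with no initial plateau and a long tail. Its smaller early peaks reflect less binding per injection. Fits should return about 2 and 20 µM, stoichiometries near one and enthalpies near −15 kcal/mol, with wider uncertainties for SAH. The roughly 1.4 kcal/mol preference for SAM will appear in the entropy term.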